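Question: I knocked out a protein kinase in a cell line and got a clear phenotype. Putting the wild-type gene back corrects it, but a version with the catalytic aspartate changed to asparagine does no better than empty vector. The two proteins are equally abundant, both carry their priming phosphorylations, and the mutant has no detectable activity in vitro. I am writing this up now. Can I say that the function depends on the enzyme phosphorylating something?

Best answer: So far you can say that this mutant failed to rescue, through either lost catalysis or altered conformation. A folded, primed kinase can still lose non-catalytic functions such as partner binding, and your blots would miss that.

PKCα shows why. D463N and D463H are both primed and inactive, but D463N binds ATP over 1,000-fold more weakly than wild type and behaves differently in cells. D463H loses about 100-fold in affinity and mimics or exaggerates wild type.

1. Add at least one other inactive substitution, which matters more than anything else here. Histidine is not automatically best, and changing the ATP-binding lysine can impair priming.
2. Titrate ATP and ADP. For microscale thermophoresis, use 50–100 nM labeled full-length protein, 10 mM MgCl₂, and twofold nucleotide dilutions from millimolar concentrations. Without saturation, report a lower bound on Kd. A thermal shift at one concentration is insufficient because weak binders are stabilized too.
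3. Estimate occupancy as [ATP]/([ATP] + Kd), neglecting ADP competition.
4. Check regulation in cells, and trust most the mutant that tracks wild type. For PKCα, follow dephosphorylation, degradation, and partitioning in 1% Triton X-100 after 0, 4, and 24 hours of 500 nM PMA.
5. Repeat the rescue with every mutant and wild type at matched protein levels, alongside empty vector.

If any inactive mutant rescues, catalysis is dispensable in that setting. A gain-of-function allele like D463H might bypass a normal requirement, so look for effects exceeding wild type at endogenous expression. If all fail, including one with near-normal regulation, your claim is stronger. Corroborate it with acute inhibition, remembering that ATP-competitive inhibitors also alter conformation.

The cellular evidence comes mainly from overexpression in one glioma line, occupancy is an unproven explanation, and other labs' results are mixed. Use steps 2 and 4 to check whether this applies to your kinase.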